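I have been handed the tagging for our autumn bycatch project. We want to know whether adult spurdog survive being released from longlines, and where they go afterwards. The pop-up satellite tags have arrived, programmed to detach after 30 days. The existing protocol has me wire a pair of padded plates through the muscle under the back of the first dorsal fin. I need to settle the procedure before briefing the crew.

Will that muscle hold for long enough? Wires towing a tag can creep through it and come out at around six or seven months. If I needed a year of data, I would therefore shift the plates forward and put the front wire through the cartilage at the base of the first dorsal spine. But my tags let go after 30 days, months before that slow creep would threaten the attachment. I will keep the muscle placement and brief the crew on the protocol as written.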